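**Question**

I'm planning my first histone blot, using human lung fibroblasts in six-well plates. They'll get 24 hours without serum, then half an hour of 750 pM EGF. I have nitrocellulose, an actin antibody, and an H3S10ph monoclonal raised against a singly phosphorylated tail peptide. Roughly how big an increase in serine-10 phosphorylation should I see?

**Best answer**

Your probe was made against a bare version of a site that cells decorate, and probes overlook targets whose surroundings get in the way. Surface labelling underestimates the membrane protein mouse TMC1, for example, probably because the lysines it needs are pressed against the membrane or otherwise engaged.

Your obstacle is dimethylated lysine 9, which blocks many S10ph antibodies. You might see no increase even though the cells respond.

That's because in starved fibroblasts the measurable gain can be all H3K9me2S10ph. Experience varies between labs, so check yours. Get an antibody to that dual mark, and dot-blot unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg. Only the last should light up. Run it in parallel with your monoclonal, and calculate each one's actin-normalised change over vehicle separately.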